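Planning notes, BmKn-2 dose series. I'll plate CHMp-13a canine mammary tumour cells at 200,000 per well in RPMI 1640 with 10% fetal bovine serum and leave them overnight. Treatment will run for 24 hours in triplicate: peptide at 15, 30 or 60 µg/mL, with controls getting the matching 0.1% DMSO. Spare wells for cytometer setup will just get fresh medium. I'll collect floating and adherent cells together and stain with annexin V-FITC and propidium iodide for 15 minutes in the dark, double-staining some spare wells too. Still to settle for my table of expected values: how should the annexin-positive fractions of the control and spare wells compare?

The control and spare wells should have essentially the same low annexin-positive fraction. As a rough estimate for a healthy culture, I'll enter 5 to 10% for both, counting early apoptotic and annexin/PI double-positive cells together.

The only difference between them is the solvent, so could 24 hours in DMSO raise the control baseline? At 0.1%, or about 14 mM, that would take an unusually sensitive line. Appreciable killing of established tumour cells within a day generally needs concentrations of a percent or more, at least ten times what I'm using, and these cells will be in complete medium with 10% serum. Any solvent effect should be smaller than the scatter among triplicates. The peptide wells also contain the same 0.1% DMSO, so an increase over the controls can be attributed to BmKn-2.

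The baseline will mostly reflect ordinary cell turnover, including the dead floating cells I'm deliberately collecting, plus some membrane damage from detachment and pipetting. Control and spare wells share the same seeding density, time in culture, medium change and harvest, so these contributions should match.

For the table, the DMSO controls and double-stained spare wells get the same entry: roughly 90 to 95% double-negative and 5 to 10% annexin-positive, agreeing within a few percentage points with no consistent direction. I'll compare the 15, 30 and 60 µg/mL groups against the DMSO controls as planned.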